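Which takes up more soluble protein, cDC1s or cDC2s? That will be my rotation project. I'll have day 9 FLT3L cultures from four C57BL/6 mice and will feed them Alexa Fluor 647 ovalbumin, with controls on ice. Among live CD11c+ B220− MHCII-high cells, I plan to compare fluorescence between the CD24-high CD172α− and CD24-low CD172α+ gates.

I need two more markers before that comparison answers the question. Around half of the cDC2 gate can be CD115+ CX3CR1+ precursors of the DC lineage. They are poor at priming naive T cells but take up more ovalbumin than cDC2s. The cDC1 gate is already negative for both markers, so only one side of my comparison would be inflated.

After the pulse and wash, I'll move the cells to 4°C for 20 minutes of Fc block and 30 of staining, including CD115, CX3CR1 and CD83. Fluorescence-minus-one tubes will set those gates. Our FLT3L may not yield the same mixture, so I'll count double-positives in each culture. If they're scarce and the antibodies stain fresh marrow monocytes, my original gates will do.

Otherwise, I'll measure double-positive and double-negative cells separately, subtract each one's ice control, and use CD83 within the double-negatives to distinguish mature from immature cDC2s. My main figure will compare cDC1s with CD115− CX3CR1− cDC2s, with the precursors in their own column.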